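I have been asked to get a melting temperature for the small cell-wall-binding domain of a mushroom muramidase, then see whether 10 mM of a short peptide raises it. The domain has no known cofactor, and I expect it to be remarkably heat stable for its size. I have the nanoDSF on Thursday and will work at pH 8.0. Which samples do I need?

I need Chelex-treated samples beside untreated ones, since chelation can lower such a domain's Tm, probably by removing stray metal. The stock alone would hide that. I'll treat protein, buffer and peptide separately with pH-equilibrated resin (50 mg/mL, an hour), since the peptide could bring metal back. After removing resin and rechecking pH and concentration, I'll melt both sets in triplicate, with and without peptide. Any drop beyond scatter gets two controls: 1 mM EDTA should reproduce it in untreated protein, and equimolar zinc should undo it in treated protein. Once both agree, I'll take my baseline and shift from the treated set.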